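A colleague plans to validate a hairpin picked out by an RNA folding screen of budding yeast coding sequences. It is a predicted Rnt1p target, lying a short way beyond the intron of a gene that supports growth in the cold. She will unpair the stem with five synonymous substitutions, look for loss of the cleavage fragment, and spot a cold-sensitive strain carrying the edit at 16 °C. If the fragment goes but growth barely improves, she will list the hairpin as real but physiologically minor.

The hairpin lies downstream of a usable 5′ splice site, so the substitutions could affect splicing as well as folding. In BDF2, a synonymous hairpin edit leaves no detectable Rnt1p product while creating a 3′ splice site that yeast uses. In cells lacking BDF1, it gives weaker rescue in 0.6 M NaCl than deleting four codons does. Neither an unchanged protein nor a clean blot would reveal this. Whether her gene does the same is uncertain, but the label "minor" needs more support.

She should build a small in-frame deletion of the hairpin tip and spot both alleles together, at a temperature where rescue is clear without being saturated. She should also check the recoded stretch and its flanks for new 3′ splice site motifs just after a pyrimidine-rich tract. Sequencing RT-PCR products that run from upstream of the 5′ splice site to beyond the edit is a workable way to find new junctions.

A growth gap would show an allele-specific effect without identifying the responsible allele. Agreement would make her substitution reasonable to use. Approve the plan with the deletion added.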